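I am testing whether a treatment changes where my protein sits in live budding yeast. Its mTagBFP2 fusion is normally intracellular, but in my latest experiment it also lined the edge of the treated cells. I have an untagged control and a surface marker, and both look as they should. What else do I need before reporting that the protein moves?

You need to see the same response with another fluorescent protein. For unknown reasons, mTagBFP2 can put signal at the plasma membrane on some days and not others, and that signal would pass both your controls.

Exchange the tag for GFP and change nothing else in the construct. On three or more separate days, image treated and untreated cultures of both strains together, and tally each day's proportion of ringed cells. Report movement if the GFP rings also track treatment reproducibly. If only the blue strain has rings, the tag is the likely cause.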